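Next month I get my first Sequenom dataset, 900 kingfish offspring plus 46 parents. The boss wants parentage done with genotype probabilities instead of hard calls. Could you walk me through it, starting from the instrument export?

I'd turn the two allele peak areas into three genotype likelihoods per fish and SNP, then compare candidate parent pairs using those. Ask now for an export containing sample, well, assay, call, and each allele's area, area uncertainty and signal to noise ratio, including no calls. Typer's confidence labels aren't probabilities. Also ask for the parents to be run twice, about 5% of offspring repeated, and blanks on every plate.

Start by plotting the two areas against each other for each assay, coloured by plate. Drop assays with smeared or extra clusters or call rates below about 90%, and rerun fish missing more than about 20% of SNPs.

Baseline noise often gives an absent allele a small area, making weak homozygotes look heterozygous, so subtract each peak's uncertainty from its area, setting negatives to zero. This can tighten homozygotes while barely moving heterozygotes. Clean assays may gain little, so compare plots before and after. Treat reactions as failed if the corrected areas sum to less than about 3, tuning that on your no calls.

Next, calculate B/(A + B) from the corrected areas and fit three clusters per assay, starting from Typer's calls. Let all three centres move, since heterozygotes rarely sit at 0.5 and homozygotes can be far from 0 and 1, and let the spread widen as signal falls. Each cluster's density at a fish's value is its genotype likelihood. Allow about 1% for outright errors so that one SNP can't exclude a true parent, and give failed reactions equal likelihoods.

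For each offspring and candidate pair, sum over the possible trio genotypes, weighting by the parents' genotype probabilities, Mendelian transmission and the offspring's likelihoods. Using offspring posteriors here would count allele frequencies twice. Add the logs across SNPs and normalise across pairs, including options with unsampled parents. There are at most 1,035 pairs, so R handles this easily. AlphaAssign is an existing alternative, but check which inputs your version accepts.

Accept pairs above about 0.95, checking that threshold on simulated offspring, and report the runner up too. Around 70 to 100 informative SNPs is usually ample, though related broodstock can need more. Cross-check with hard calls in COLONY or CERVUS, which should mostly differ on weak samples. Finally, count mismatches by SNP within assigned families, because repeated opposite homozygotes between parent and offspring usually reveal a null allele.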